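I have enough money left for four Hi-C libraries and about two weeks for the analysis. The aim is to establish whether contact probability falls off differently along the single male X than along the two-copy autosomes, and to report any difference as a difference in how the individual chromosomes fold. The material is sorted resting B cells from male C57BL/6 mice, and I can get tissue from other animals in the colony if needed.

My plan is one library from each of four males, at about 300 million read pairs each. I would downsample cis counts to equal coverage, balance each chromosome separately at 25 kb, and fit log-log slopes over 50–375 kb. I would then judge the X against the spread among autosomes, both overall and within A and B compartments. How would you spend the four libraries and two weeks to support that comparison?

In an inbred mouse, a contact between two homologs is scored as cis, so your autosomal curves contain something the male X cannot. Downsampling does not remove it, and in principle it could flatten the autosomal slopes without any difference in folding. That would be the reason to spend libraries on hybrids with distinguishable alleles.

Over 50 to 375 kb, however, I expect it to be negligible. Mouse homologs generally occupy separate territories in somatic cells, so a locus meets its homolog about as rarely as it meets any other chromosome. Those contacts are spread across the whole genome, while true cis contacts are concentrated nearby and should outnumber them by hundreds to thousands of times in your window. Phasing would discard many of your reads to correct a tiny error. Females would not give you a cleaner comparison either, because they would mix in the very differently folded inactive X.

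Sister chromatids could cause a similar ambiguity, but resting B cells have not replicated their DNA. The X will have half the coverage, but you are matching counts and balancing each chromosome separately, and 300 million pairs should be ample for a slope pooled over thousands of bins. The X also has its own mix of active and inactive chromatin, which could shift its average slope. Your comparison within A and B compartments addresses that, while the spread among autosomes shows how much chromosomes ordinarily differ. Four animals then tell you whether any departure is reproducible.

I would make the four libraries from four males and spend the two weeks on exactly the analysis you describe. If the X consistently falls outside the autosomal spread, I would be quite confident reporting that as a difference in how the individual chromosomes fold, on average, over those distances.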